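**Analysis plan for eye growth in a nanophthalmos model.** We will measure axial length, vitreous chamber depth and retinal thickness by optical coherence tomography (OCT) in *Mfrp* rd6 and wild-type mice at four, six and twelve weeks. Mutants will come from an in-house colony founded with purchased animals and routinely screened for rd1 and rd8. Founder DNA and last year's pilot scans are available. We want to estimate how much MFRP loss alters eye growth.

Before attributing any difference to MFRP, we will establish that the breeders lack *Pde6b* rd10. Purchased rd6 lines can carry this exon 13 mutation, which the exon 7 assay for rd1 misses. Two carriers yield about one-quarter homozygous offspring, whose retinas are detached and lack an outer nuclear layer by six weeks. A simple strain comparison would fold that second disease into our thickness values, and detachment would displace the boundary used to measure vitreous depth.

1. **Genotype the breeders.** We will Sanger sequence *Pde6b* exon 13 and read c.1678C>T on the coding strand. Only C/C mice will produce study animals.
2. **Remove the allele if present.** We will first try replacing C/T or T/T breeders with tested C/C mice, or else outcross and select rd6 homozygotes without rd10. We will recheck the pilot scans for inflated severity and trace the allele through founder DNA and breeding records.
3. **Review the early scans.** At four weeks, rd6 outer retina should be about three-quarters of wild-type thickness, against about a quarter in mice also homozygous for rd10. We will flag severe thinning or detachment at four and six weeks. If genotyping is unavailable, we will retire both parents of affected pups, since imaging finds homozygotes but cannot identify carriers.
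4. **Explain severe outliers.** We will sequence exon 13 in each and report T/T animals separately. For the rest, we will test other known alleles, including rd1. If these are negative, we will sequence affected and unaffected relatives' genomes at about 30-fold coverage, filter under recessive and dominant inheritance, prioritize coding changes, and confirm that the candidate tracks with the phenotype in additional mice.
5. **Estimate growth.** Using offspring of C/C parents, we will model each dimension by strain, age and their interaction, with random effects for litter and mouse. We will report the strain-by-age effect with its confidence interval.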